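Large clumps can appear in yeast nuclei stained for RPA, a protein that coats the single strands left when broken DNA is trimmed. Their nature is unknown, but they occur even in mutants that cannot trim, so total brightness should overstate trimming. A signal added up indiscriminately includes contributions that would remain without the process of interest.

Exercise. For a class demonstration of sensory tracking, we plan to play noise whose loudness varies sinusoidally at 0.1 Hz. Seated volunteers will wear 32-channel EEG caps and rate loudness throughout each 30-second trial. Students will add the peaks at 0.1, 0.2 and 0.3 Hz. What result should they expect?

Solution. This total also has room for a second contributor, because anything repeating with the stimulus can enter those frequencies. The sum corresponds to nuclear brightness, sensory tracking to trimming, and rating activity to the clumps. Expect a sum that overstates tracking and could mostly reflect the task. On limited evidence, rating strengthens the harmonics and scarcely alters the fundamental.

Just as the mutant reveals staining without trimming, a control can separate these sources, though here we remove the unwanted one by playing identical sounds without rating. First filter out the 0.5 to 2 second responses to rising loudness in both conditions, since their repetition mimics an oscillation. Then score 0.1 Hz alone, accepting harmonics only if they remain in the unrated runs. Tell students that the cleaned fundamental may be indistinguishable from background, in which case they should report no reliable response.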